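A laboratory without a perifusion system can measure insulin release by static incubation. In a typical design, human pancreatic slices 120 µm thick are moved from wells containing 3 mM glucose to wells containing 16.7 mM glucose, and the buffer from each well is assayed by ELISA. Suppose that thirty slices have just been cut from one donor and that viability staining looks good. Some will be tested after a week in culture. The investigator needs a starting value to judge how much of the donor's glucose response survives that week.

The insulin in each well reflects both the donor's beta cells and their recent handling. Cutting temporarily blunts the glucose response, probably through stress, and a few hours of preincubation do not appear to restore it. Because the tissue itself is affected, a plate assay inherits the problem. A cutting-day reference will be too low and will exaggerate retention at one week.

Take the starting value after about 24 hours of recovery. Keep up to three slices in 1 mL of medium with protease inhibitors, in a coated 35 mm dish with a gas-permeable base. Incubate at 30 °C in humidified air and renew the medium every 8–12 hours. Submerged transwells risk starving the slice core of oxygen.

The next day, equilibrate in 3 mM glucose at 37 °C, then incubate for equal times in low and high glucose. Divide stimulated by basal insulin, and compare this index with the same donor's one-week value.

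The supporting evidence is limited and comes from perifusion, so check it by assaying neighboring slices with and without the rest.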